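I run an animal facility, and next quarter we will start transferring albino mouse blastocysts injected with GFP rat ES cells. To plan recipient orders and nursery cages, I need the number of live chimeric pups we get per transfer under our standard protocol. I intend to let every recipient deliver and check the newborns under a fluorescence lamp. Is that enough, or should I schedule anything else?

That is enough. Earlier dissections would matter if you were asking whether rat cells can replace a missing organ. In Osr1-null mice, for instance, kidney rescue takes more than roughly 30–40% rat cells in the tail, and highly chimeric embryos fail to survive past E14.5, so newborns can give a falsely negative answer. You are asking how many living animals a transfer supplies. Any embryo that dies on the way should lower that figure, and a birth count handles it correctly.

Write down each transfer as it is done, along with the number of blastocysts. Inspect the cages promptly at delivery, and tally live fluorescent pups, live non-fluorescent pups and dead pups separately. Divide the first total by the number of transfers, including those that produce no pregnancy or no litter. Keep the individual counts too, so you can allow for variation between recipients.

For ordering, divide the number of chimeras you need by that yield and round up. For cages, use the number of litters and total live pups. Go ahead and count at birth as planned.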